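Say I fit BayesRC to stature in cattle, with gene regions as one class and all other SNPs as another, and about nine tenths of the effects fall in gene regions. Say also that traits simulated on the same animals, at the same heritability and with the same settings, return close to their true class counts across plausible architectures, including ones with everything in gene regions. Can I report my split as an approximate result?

Yes. Class counts mislead when BayesRC fits many tiny effects in a large class that lacks causal variants, as it can for simulated cattle traits. The way to find out how much that affects a particular dataset is to fit matched traits with known answers. In the case you describe, those fits recover the counts, even with nothing causal outside, so the ordinary reading is justified. Report that roughly nine tenths of the effects lie in gene regions, and include the simulations as support.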